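A glowing cell in a dish given four premixed plasmids is easily mistaken for one that expresses all four. Many such cells lack at least one detectable product, for unknown reasons, so counting by a single marker understates what each fully equipped cell produces.

Sorting fibroblasts soon after a mouse heart attack invites a similar mistake. A fluorescent activation reporter stays dark in most cells that already contain the activation protein, probably because it lags, and these dilute the supposedly inactive fraction. In both cases, a group presumed uniform is mixed, and the contrast shrinks.

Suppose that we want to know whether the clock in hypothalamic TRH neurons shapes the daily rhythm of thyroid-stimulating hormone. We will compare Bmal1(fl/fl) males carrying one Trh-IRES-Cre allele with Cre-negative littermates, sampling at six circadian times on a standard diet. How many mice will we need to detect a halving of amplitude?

Any calculation assumes that the Cre genotype, like the single plasmid marker, vouches for every target cell. If some neurons keep BMAL1, the difference may be far smaller than planned, and extra mice will only measure a misleading null more precisely. Sorting cannot help, because the whole population drives the hormone.

For this driver that is a suspicion, but a related one gives grounds for it. A single Crh-IRES-Cre copy can leave BMAL1 in paraventricular CRH neurons and corticosterone rhythms unchanged, probably because recombination is incomplete. Two copies can remove the protein, though findings differ between laboratories.

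Before fixing numbers, therefore, intercross the carriers and co-stain TRH and BMAL1 in one-copy and two-copy offspring. If only two copies clear the protein, use homozygotes, provided that the insertion spares Trh function and homozygous Cre-only controls are normal. Then calculate group size, allowing about eight pups for each homozygous male, and raise an equal group of those controls.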